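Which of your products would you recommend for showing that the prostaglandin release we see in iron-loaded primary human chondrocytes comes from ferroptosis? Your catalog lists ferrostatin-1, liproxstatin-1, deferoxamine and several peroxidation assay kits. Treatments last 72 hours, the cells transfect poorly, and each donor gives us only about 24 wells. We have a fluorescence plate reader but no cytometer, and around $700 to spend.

I'd buy liproxstatin-1 first, then deferoxamine. Liproxstatin-1 is generally more stable than ferrostatin-1, which suits 72 hours. Use 0.5 to 1 µM, starting with iron loading. Deferoxamine at 50 to 100 µM is only supporting evidence, since it simply removes your stimulus.

Run vehicle, liproxstatin-1 alone, iron, and iron with each inhibitor in triplicate, measuring prostaglandin and LDH in the same supernatants and in cell-free medium. Use three more wells for maximum LDH release and six for peroxidation. Ferrostatin-1 can lower basal prostaglandin release and liproxstatin-1 might too, so judge rescue against liproxstatin-1 alone.

If the budget allows after an LDH assay, choose a C11-BODIPY kit suitable for plate readers, because MDA assays need more cells and iron interferes.

If liproxstatin-1 suppresses death, peroxidation and iron's fold increase in prostaglandin across at least three donors, you have good evidence. Similar fold increases with and without it leave the question open. If the increase is blocked but iron causes no cell death, call the release lipid peroxidation-dependent.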